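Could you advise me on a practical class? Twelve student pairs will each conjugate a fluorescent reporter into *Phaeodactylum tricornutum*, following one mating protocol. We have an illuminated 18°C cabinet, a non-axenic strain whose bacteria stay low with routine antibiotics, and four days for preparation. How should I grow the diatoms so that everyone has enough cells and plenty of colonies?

Your protocol makes the class day uniform, but says nothing about the days before it. Cells acquire a physiological state during preparation and take it with them into the experiment. Production yeast, for instance, can survive near-starvation less well after a longer wait in slow culture, although the reason is unknown.

For you, the corresponding period is spent on the growth plates. Plain mineral agar seems natural for an alga, but would leave the class with fewer cells and fewer colonies, which students might blame on their technique.

It happens that *Phaeodactylum* grown on ½×L1 agar with 5% LB gives about twice the harvest, and about twice the exconjugants from the same number of cells. A light bacterial load like yours doesn't prevent this. Include 50 mL LB per litre in both growth and mating agar, and grow the cells for your four days. Look for bacterial overgrowth under the microscope, then give each pair 200 µL at 5 × 10⁸ cells/mL.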